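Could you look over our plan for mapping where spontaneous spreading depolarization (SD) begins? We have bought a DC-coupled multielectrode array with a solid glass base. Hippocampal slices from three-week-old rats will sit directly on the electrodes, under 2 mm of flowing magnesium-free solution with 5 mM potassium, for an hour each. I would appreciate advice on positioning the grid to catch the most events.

What stands out is that these are rat slices lying submerged. Expect mainly seizure-like events and little or no SD, however you position the grid. Neither their youth nor added flow underneath is likely to change that.

Switch to mice, and use an array or mount that allows perfusion of both faces. Mouse slices yield SD about 80% of the time that way, but only about 20% when perfused from above, as on your glass. Those estimates come from conventional chambers, so pilot the array first, with the grid covering CA3.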